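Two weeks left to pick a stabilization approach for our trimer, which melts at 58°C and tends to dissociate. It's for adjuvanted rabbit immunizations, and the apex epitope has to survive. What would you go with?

Assuming this is a SOSIP-type HIV Env, I'd lightly crosslink the protein you have, then purify it on an apex antibody. That tackles dissociation directly and selects for the epitope you need, whereas two weeks is tight for making and testing a new construct.

Start with trimer at about 0.5 mg/mL in PBS or HEPES, free of Tris and glycine. Try 2.5, 5 and 7.5 mM glutaraldehyde for five minutes at room temperature, then quench with 75 mM Tris. Run EDC/NHS alongside, since glutaraldehyde modifies lysines at the apex and the two chemistries can spare different epitopes. Choose the mildest condition giving mostly trimer on reducing SDS-PAGE with good PGT145 binding. Capture on PGT145, elute with 3 M magnesium chloride, exchange buffer promptly and finish with size exclusion. Pilot with 50 to 100 µg per condition, and budget for losing half or more.

Use the second week to compare treated and untreated trimer in your actual adjuvant, freshly mixed and after six hours, one day and three days at 37°C. Carbomer-lecithin (Adjuplex) can strip even a thermostable unfixed trimer of detectable binding within that time, while saponin is gentler and crosslinking protects in both. Measure PGT145 or PGDM1400 binding, with 17b for opening and 2G12 for recovery, and check a native gel, since 17b can stay flat while trimer disappears. I'd accept about 80% of starting apex binding with no increase in aggregate. This tells you more than Tm does.

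If crosslinking damages the apex, go genetic. The 201C-433C disulfide with SOSIP v5 or MD39-type changes helps hold the trimer closed, and an interprotomer disulfide addresses dissociation more directly, often at a cost in yield. This is also the better route if you need a defined product for later development, but allow four to six weeks and order the DNA now as insurance. I'd skip nanoparticles for this round, since they won't reliably rescue an unstable trimer.

If the date can't move and neither is ready, use apex-purified trimer in a squalene emulsion or saponin adjuvant that passes your test, mixed just before injection. Avoid Freund's, which can denature it, and don't use carbomer-lecithin untested.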